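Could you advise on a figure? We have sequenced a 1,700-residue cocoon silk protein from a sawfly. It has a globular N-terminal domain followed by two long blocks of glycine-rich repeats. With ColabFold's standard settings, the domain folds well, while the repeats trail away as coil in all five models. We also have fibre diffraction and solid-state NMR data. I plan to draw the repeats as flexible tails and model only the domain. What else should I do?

Models like yours are built from a sequence alignment, and ColabFold's MMseqs2 search can cover a globular domain while leaving repeats almost unaligned. AlphaFold2 then tends to draw coil. Your five models share that alignment, so their agreement cannot justify dropping the repeats.

First, count the non-gap sequences at every position. If the repeats are thinly covered, search again with Jackhmmer, which can find hundreds of times more sequences. Use unmasked fragments below about 1,000 residues, keeping domains whole. Merge hits from UniRef90, small BFD and MGnify, starting at 50% minimum query coverage and 20% minimum identity. Confirm that the repeats themselves gained depth.

Next, predict five models with eight ensemble passes, relax them with Amber, and compare topology across independent runs and both repeat blocks. Report depth and pLDDT per domain for both searches.

A recurring fold is worth keeping as an alignment-dependent hypothesis, even near pLDDT 50. Evidence for this approach is thin, and AlphaFold2 can invent solenoids, so compare simulated diffraction and predicted chemical shifts with your measurements.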